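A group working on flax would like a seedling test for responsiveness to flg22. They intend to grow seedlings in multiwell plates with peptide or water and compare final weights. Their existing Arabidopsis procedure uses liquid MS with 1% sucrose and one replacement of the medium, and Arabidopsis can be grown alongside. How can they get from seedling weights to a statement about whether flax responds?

The usual approach is to copy the Arabidopsis procedure and trust a negative whenever the Arabidopsis control works. Its flaw is that the control verifies the peptide but cannot show that the conditions suit another plant.

Start from what is measured. If T is mean treated weight and W is mean water-control weight, inhibition is I = 1 − T/W. A clear response requires active peptide, a plant that perceives it, and conditions in which perception measurably slows growth. A value near zero cannot tell you which requirement is unmet.

The third requirement does fail in breadseed poppy. Most responsive cultivars show no clear inhibition in refreshed sucrose medium, whereas I is reliably about 0.25 in sucrose-free, unrefreshed medium. Whether flax behaves similarly is an open question. It follows that the group must vary the conditions while holding plant and peptide constant.

1. Raise one batch of seedlings. The poppy settings offer a starting point: 2–5 days on solid MS with vitamins and 1% sucrose, at 23–25 °C under 16-hour days.

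2. Divide the batch between the existing procedure and liquid MS with vitamins that has no sucrose and is never replaced. Make both changes together, because it is not established which one matters in poppy.

3. Give each protocol its own peptide and water groups. Poppy is treated with 5 µM flg22 in 500 µL per well of a 24-well plate. Keep Arabidopsis on its usual procedure to verify the peptide.

4. After 5–7 days, weigh at least eight seedlings per group. Calculate I separately for each protocol, and repeat independently.

5. Read repeatable inhibition under either protocol as a response. If neither shows it, examine the reactive oxygen burst before drawing conclusions. Luminol on adult leaf discs and Amplex Red on seedling roots work in poppy and would need checking in flax.

The group should therefore run both protocols first and adopt whichever reveals inhibition reproducibly.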